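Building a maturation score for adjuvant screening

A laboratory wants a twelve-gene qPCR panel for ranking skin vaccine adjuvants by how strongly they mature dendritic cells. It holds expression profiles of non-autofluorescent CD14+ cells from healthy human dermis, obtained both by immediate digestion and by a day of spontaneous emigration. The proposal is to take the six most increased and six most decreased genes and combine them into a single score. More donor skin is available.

The reference profiles must be rebuilt from CD14+CD1c+ cells in both preparations before any genes are chosen. Emigrating CD14+ cells are essentially CD1c+ dendritic cells, but digestion also frees CD1c− macrophages that would otherwise remain in the dermis. The steepest apparent decreases are thus likely to be macrophage markers. A score built on them could reward an adjuvant merely for killing macrophages.

1. Gate live CD45+HLA-DR+ singlets, removing CD3+, CD19+, XCR1+ and autofluorescent events.
2. **Sort the CD14+CD1c+ population from digests and emigrants alike**, using separate fluorescence-minus-one controls and accepting CD1c-dim cells. Run a pilot, since yields are low.
3. Save the digest's CD14+CD1c− fraction as a macrophage reference.
4. Rank genes by their change within donors. If falling candidates match the macrophage reference, investigate contamination before adopting them.

This migration pattern has not been found consistently across laboratories. Establish locally that CD1c− cells persist in cultured dermis and do not gain CD1c when cultured alone for 24 hours. Finally, validate the score against CD80 and CD86 staining, because culture changes more than maturation.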